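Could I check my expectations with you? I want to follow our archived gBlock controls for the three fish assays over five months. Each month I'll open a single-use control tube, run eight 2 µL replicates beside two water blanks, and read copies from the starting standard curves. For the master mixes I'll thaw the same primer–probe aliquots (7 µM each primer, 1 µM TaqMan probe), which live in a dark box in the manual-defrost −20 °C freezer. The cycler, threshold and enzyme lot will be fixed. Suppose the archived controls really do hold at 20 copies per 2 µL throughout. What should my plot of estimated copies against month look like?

I'll begin with what reading from an old standard curve assumes. The method works best on clean, intact DNA that amplifies like the calibrator, with reagents that behave as they did on the first day. Your gBlocks are clean, defined DNA, their concentration is stable by assumption, and the cycler, threshold and enzyme lot are fixed. That leaves the repeatedly thawed primer–probe mix as the main thing that could change.

Could five or so thaws matter? I associate freeze–thaw damage mostly with proteins, which must stay folded, and very long DNA, which can break. Short oligonucleotides have neither weakness. At 7 µM and 1 µM, losses to the wall are a trivial fraction, the dark box protects the fluorophore, and the freezer has no warming cycles. To halve the estimates, I would need a delay of a whole cycle. Losing a few percent of primers that are in large excess would do almost nothing, and even a 10% fall in probe signal would delay threshold crossing by only about 0.15 cycle. I'd expect less damage than that here.

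Then I wonder whether sampling noise could imitate drift. At 20 copies, the Poisson standard deviation is about 4.5 copies, or 22%. With amplification and pipetting noise, individual wells might read roughly 11 to 32. Averaging eight brings the uncertainty to around 10%, although a run-wide shift of 0.2 cycle would move the whole month by about another 15%. One low month would therefore mean little.

I expect your plot to be flat at about 20 copies per reaction, with monthly means wandering roughly between 15 and 25, no consistent decline, and negative blanks. An assay may sit slightly above or below 20 throughout, because any error in its starting curve carries into every month. Reusing those primer–probe aliquots as planned should be fine.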